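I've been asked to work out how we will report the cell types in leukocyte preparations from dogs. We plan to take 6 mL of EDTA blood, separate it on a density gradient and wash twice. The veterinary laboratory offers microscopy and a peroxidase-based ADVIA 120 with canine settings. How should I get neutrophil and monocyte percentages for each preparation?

These cells will be handled before they are identified, and one option identifies them by something they can lose. Disturbed cells often stop showing their identifying signal, so the most affected drop out of their category. Impaired T cells in tumours can escape a receptor-binding probe while still making cytokine, probably because their receptors are too few or too weak.

Here the signal is myeloperoxidase. Human neutrophils release it during even gentle isolation, and some then fall in the monocyte gate. I suspect that canine cells do too, in which case I'd report too few neutrophils and too many monocytes.

I'll therefore take percentages from 400 cells on a stained cytospin, which needs no peroxidase. The total will come from the nuclear baso channel, which is unaffected in human preparations, and I'll verify it against a chamber count. For the first dogs, I'll also compare plots before and after separation. If my suspicion is right, the neutrophil cloud should move left on the peroxidase plot while keeping its baso position.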